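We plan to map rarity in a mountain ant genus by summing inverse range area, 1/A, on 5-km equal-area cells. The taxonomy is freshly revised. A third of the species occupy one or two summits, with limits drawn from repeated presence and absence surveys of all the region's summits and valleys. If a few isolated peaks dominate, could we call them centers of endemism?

Tiny ranges will drive your ranking, so I'd ask what makes them tiny. A score that responds to ignorance as well as biology will spotlight the least studied cases. When ants are mapped as buffers around stray records, their ranges are usually understated, and collecting sites light up as isolated specks. Such maps need damping far beyond buffer size, starting near 1/(A + 60,000 km²) and tuned to spare real centers.

Your peaks would look similar, but that artifact requires ranges that stop where the searching stopped. Your surveys continue through the surrounding valleys and summits, so the small areas are measured, and their large weights are earned. Use plain 1/A, and if those peaks dominate, report them as centers of endemism for the genus.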